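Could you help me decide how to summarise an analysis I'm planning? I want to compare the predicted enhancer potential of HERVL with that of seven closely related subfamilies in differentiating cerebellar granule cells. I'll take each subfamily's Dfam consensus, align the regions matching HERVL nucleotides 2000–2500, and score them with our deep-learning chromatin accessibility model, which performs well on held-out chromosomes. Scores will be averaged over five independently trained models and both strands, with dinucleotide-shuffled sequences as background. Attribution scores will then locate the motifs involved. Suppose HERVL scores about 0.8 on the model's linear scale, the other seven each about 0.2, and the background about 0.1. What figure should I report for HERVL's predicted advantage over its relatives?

Accessibility models learn from real genomic sequence, and their predictions rely on new inputs having familiar motifs and composition. Performance on held-out chromosomes supports that use, but a Dfam consensus is a reconstruction, so reconstruction errors could create or remove a motif. To explain this result, however, errors would have to create strong activity in HERVL alone or erase it in all seven relatives. Consensus building averages away mutations private to individual copies, and well-supported positions are usually reliable. An artefact of that size is therefore unlikely, although the claim concerns approximately ancestral sequences and need not hold for every surviving copy. Scoring genomic copies for the attributed motifs would extend it to them.

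Consensuses can also retain CpGs that have decayed in genomic copies, and a model may associate these with accessible promoters. Here all eight sequences are homologous reconstructions, and dinucleotide shuffling preserves their CpG content. A background of about 0.1 shows that composition alone comes nowhere near explaining 0.8.

The remaining issue is the baseline. Since the scale is linear, 0.8 divided by 0.2 is a meaningful ratio of predicted accessibility. Subtracting the background gives 0.7 divided by 0.1, or sevenfold, but this measures something different, namely the excess attributable to sequence arrangement. Shuffled DNA is a reference with its own predicted accessibility, and need not represent an additive instrument blank. The subtracted ratio is also fragile, since moving the background from 0.05 to 0.15 would move it from five to thirteen.

Report that the HERVL consensus segment has about fourfold higher predicted accessibility than its relatives, at 0.8 versus 0.2, a difference of 0.6. Show the shuffled background of 0.1 alongside, making clear that the relatives lie only slightly above it. The figure describes predicted accessibility and should not be presented as a measured fold change in enhancer activity.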